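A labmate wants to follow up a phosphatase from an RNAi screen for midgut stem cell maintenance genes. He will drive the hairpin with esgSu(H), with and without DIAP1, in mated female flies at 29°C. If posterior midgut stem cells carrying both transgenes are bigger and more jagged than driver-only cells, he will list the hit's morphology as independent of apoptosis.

The plan is one cross short. DIAP1 alone enlarges these cells, at least with one line, and larger cells are more convoluted with or without it. His expected result could appear even if the hairpin's effect were rescued.

He should run his DIAP1 line with the same driver and no hairpin, age-matched and in parallel. Only enlargement beyond that group supports persistence, while equal enlargement settles nothing. For jaggedness, comparing similarly sized cells is workable alongside the all-cell comparison. Add that cross before classifying the hit.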